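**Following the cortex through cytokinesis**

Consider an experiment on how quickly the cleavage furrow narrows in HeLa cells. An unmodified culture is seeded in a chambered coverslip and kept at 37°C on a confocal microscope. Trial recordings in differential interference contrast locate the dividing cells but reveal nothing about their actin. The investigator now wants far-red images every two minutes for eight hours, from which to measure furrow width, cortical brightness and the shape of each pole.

A probe that binds actin tightly can change the structure it reveals. SiR-actin, with an apparent Kd near 6 nM, stabilises filaments, favours stress fibres and marks furrows poorly. Six hours at a modest 100 nM can leave HeLa cells with aggregates and blebs. Verapamil, often included to block dye efflux, can bring blebbing forward to the first hour.

The appropriate label here is SiR-XActin, whose apparent Kd is near 560 nM. Supply it at 1 µM in the growth medium about two hours before acquisition, without verapamil. It labels the population evenly and permits normal division. Its signal is readily washed away, so the cells must remain in probe-containing medium throughout.

Independent confirmation is needed, as the evidence comes from those who developed the compound. Run a ten-hour pilot with a solvent-only chamber, compare blebbing and circularity by transmitted light, and inspect stained cells for aggregates or thick fibres. Healthy cells bleb briefly at their poles during anaphase, whereas continuous blebbing during rounding suggests an artefact. Dividing on schedule does not prove that a cell has kept its normal shape.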